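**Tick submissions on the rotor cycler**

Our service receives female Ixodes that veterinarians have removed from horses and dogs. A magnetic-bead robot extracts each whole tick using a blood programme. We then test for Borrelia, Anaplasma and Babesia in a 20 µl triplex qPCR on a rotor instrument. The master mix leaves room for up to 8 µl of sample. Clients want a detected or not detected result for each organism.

1. **Limit template to 1.6 µl, in duplicate, for every tick.** This equals 2 µl per 25 µl. Even flat ticks from hosts can yield inhibitory extracts after purification, so filling the available space risks false negatives.
2. **Validate with 40–50 negative extracts from both hosts and all feeding stages.** Only some extracts fail, so a handful proves little. Evidence is limited and laboratories disagree, so our chemistry needs its own check.
3. **Spike all three targets into the master mix.** Run each extract at 1.6, 4 and 8 µl beside a spike-only control. One target can amplify while another is blocked.
4. **Count complete failures per target, as well as reading Cq.** This inhibition tends to erase curves without delaying the surviving ones. Accept only a volume with no failures, going lower if necessary. Zero among n gives an upper 95% limit near 3/n.
5. **Repeat negatives from larger volumes at the accepted volume before reporting.** They may be blocked positives.
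6. **Add replicates when light infections matter.** This samples more DNA without concentrating inhibitors.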